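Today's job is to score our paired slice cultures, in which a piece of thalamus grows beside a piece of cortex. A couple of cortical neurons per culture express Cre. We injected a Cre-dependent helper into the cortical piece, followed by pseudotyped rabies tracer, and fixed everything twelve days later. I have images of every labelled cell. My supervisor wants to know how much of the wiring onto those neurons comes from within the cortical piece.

The tempting move is to divide tag-negative cortical cells by thalamic cells. However, helpers, including split-ATG ones, leak TVA without Cre, so direct tracer entry could produce as many cortical cells as my starters do. Thalamus should be spared, which I will check.

I need several identically treated no-Cre cultures, also fixed at twelve days. I will subtract their mean count from the cortical mean only, then divide by the thalamic mean. Afterwards I will repeat this per culture using the highest control count, and keep only conclusions that withstand that harsher subtraction.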